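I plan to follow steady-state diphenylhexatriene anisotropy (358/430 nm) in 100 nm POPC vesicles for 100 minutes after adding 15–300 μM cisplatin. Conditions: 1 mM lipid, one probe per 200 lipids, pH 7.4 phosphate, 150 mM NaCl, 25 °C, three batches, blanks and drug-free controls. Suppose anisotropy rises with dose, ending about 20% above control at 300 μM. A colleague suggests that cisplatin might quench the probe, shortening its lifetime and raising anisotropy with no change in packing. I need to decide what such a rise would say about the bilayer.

Steady-state anisotropy depends on how far the probe rotates before it emits, so a shorter lifetime could mimic tighter packing. In fluid POPC, diphenylhexatriene has an anisotropy of roughly 0.1 and a lifetime of roughly 8 ns. By the Perrin relation, allowing for hindered rotation, a 20% rise would require the lifetime to fall by about a quarter or more.

Even diffusion-limited quenching, at roughly 10^10 per molar per second, would shorten the lifetime by only 2–3% at 300 μM. The drug would therefore have to be concentrated at least tenfold around the buried probe. Cisplatin instead strongly prefers water, and 150 mM chloride keeps it mostly in the neutral dichloro form, with little attraction to POPC. Energy transfer is also implausible, because cisplatin barely absorbs at 430 nm. Its weak absorption at 358 nm would dim both polarizations equally without changing the lifetime.

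The rise would therefore indicate more restricted probe motion, most reasonably from increased acyl-chain order, although it would not show where or how cisplatin binds. Quenching is far too weak to be a likely explanation. The existing readings can confirm this, since the colleague's mechanism requires total intensity (parallel plus twice the G-corrected perpendicular) to fall by roughly a quarter or more against the control.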